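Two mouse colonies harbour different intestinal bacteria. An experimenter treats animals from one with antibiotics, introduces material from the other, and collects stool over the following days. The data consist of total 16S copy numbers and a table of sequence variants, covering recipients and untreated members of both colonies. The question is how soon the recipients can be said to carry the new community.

After depletion, total load is N = D + S, where D represents donor-derived bacteria and S represents regrowing survivors. Because S alone can restore N within days, normal load is compatible with D = 0. We therefore need variants that reveal their origin.

An informative variant is both more abundant and found in more mice in one untreated colony. Multiplying these ratios and taking logarithms gives:

Score = log2(donor abundance/recipient abundance) + log2(donor prevalence/recipient prevalence).

Require adjusted differential-abundance P below 0.05, then label scores above 4 donor and below −4 native. Successful recipients approach the donors' count of donor markers while keeping few native markers.

Next, D depends on delivery. Depleted Jackson females each housed with a Taconic female become donor-like within about a day, against about a week after faecal or caecal gavage. Continual ingestion of fresh droppings is a plausible, untested explanation. Choose pairing when speed matters.

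Lastly, delivered bacteria must establish, and this need not be symmetric. Gavage may work in just one direction despite antibiotics, with no assurance that pairing does better. Follow both marker sets through a four-week pilot each way.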